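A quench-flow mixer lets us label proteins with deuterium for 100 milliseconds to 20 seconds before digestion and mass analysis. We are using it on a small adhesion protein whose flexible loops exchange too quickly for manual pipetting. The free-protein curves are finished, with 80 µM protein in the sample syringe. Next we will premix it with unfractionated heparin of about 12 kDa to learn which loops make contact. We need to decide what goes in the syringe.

The natural first choice is excess heparin, because a two-state model gives:

Uptake difference = bound fraction × uptake difference at full binding.

That model assumes the bound state stays the same as ligand rises. Long chains, however, recruit several proteins and may aggregate them, adding an indirect term to the difference. Even at equal molarity, this term can cover the whole protein while peptides disappear. Faster mixing cannot undo what formed in the syringe.

It follows that you should sacrifice occupancy to keep protection local. Load five proteins per chain, using heparin (mg/mL) = protein (µM) × chain mass (kDa) / (1000 × ratio), or 0.192 mg/mL here. Also prepare 2:1 (0.48 mg/mL) and free protein.

Verify binding in the labeling buffer, then compare deuterated spectra and coverage, concentrating on early times. Use the least heparin giving a repeatable local difference with good coverage. Decrease it for blanket protection, and increase it slowly for none. Test the candidate loops by mutation.

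This behavior has not been seen consistently across laboratories, so treat the titration as your check.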